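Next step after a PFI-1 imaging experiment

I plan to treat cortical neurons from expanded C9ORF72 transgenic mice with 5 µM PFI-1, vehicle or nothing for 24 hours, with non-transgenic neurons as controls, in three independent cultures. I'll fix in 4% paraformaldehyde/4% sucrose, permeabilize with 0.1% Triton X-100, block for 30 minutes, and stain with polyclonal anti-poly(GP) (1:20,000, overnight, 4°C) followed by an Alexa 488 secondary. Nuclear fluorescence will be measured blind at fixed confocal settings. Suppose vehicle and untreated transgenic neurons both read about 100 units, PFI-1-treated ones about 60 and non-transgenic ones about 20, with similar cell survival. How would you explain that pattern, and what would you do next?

Let's put the four numbers on the board. Vehicle matches untreated, so the solvent contributes little, and similar survival argues against selective loss of bright neurons.

Could the antibodies simply be sticking to fixed nuclei? Our non-transgenic neurons measure that background, along with autofluorescence, at about 20 units. Even if PFI-1 abolished all of it, we would explain only half of the 40-unit drop. Nonspecific binding would have to be several times higher in transgenic neurons and also respond to the drug, which is unlikely with identical processing. Subtracting background, we go from 80 to 40.

Could the protein have moved or been diluted? Halving its concentration through nuclear swelling would require twice the volume, or about 26% more diameter, which seems unlikely and would show in our images. Movement into the cytoplasm is possible, but nothing here points to it. Since PFI-1 inhibits BET proteins that regulate transcription, altered production is a natural candidate, although altered clearance could give the same result.

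Our best reading is that PFI-1 roughly halves the transgene-dependent nuclear poly(GP) signal, most likely reflecting less poly(GP). Next we would run a dose series and measure total poly(GP), soluble and insoluble, by immunoassay, alongside repeat-containing transcripts and RNA foci. If RNA and protein fall together, we favour reduced transcription. If protein falls while RNA holds or rises, we look at RNA export, translation or protein turnover. A structurally different BET inhibitor, such as JQ1 with its inactive enantiomer, would test whether the effect is on target.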